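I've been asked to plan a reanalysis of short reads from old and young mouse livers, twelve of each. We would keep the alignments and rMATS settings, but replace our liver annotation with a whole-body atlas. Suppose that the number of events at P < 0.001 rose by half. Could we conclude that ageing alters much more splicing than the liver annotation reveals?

A difference in mapping would be the obvious objection, but the alignments will be identical.

What does change is the menu of things to be tested, while the evidence stays fixed. A larger menu can recover real things that were overlooked. It can also let absent things pass, probably on evidence that they share with their real neighbours.

Here the atlas would hand rMATS new event templates built from isoforms that liver doesn't express. So I should expect a longer list containing both kinds of addition, and taking it whole would overstate the effect of age. The small P values would only tell me that counts shifted, and some false structures survive that threshold.

I could claim only those additions whose two paths I can verify separately. I'll match the lists by coordinates, allowing for swapped path labels, to isolate the new calls. Then I'll look for each whole path in liver long reads, or else demand split reads at every defining junction. Pooling the ages should preserve true switches. I'll give the unsupported share under each annotation, and test by RT-PCR any event on which our conclusion rests.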